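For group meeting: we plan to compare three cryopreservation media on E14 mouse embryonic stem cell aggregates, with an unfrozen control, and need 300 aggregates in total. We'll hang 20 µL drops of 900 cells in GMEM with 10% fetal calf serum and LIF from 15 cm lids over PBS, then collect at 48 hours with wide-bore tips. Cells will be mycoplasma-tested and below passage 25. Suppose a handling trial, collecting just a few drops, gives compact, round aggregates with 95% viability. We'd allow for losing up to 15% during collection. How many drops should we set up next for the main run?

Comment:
We need 300 aggregates after collection, so allowing for a 15% loss means dividing by 0.85, which gives 353 drops. That assumes one drop gives one usable aggregate. With 900 E14 cells settling to the bottom of a curved 20 µL drop, this is reasonable: the cells adhere readily in serum and LIF, and the compact, round trial aggregates show that they do so in our medium. A few drops cannot give us a precise failure rate, but nothing here suggests that formation will be limiting.

Would the full run behave differently during culture? Evaporation is the obvious candidate, but the drops hang over PBS for only 48 hours, and scaling up just adds dishes with their own reservoirs. Ninety drops fit on a 15 cm lid about a centimetre apart, so we need not crowd them and invite merging.

We might also wonder whether 95% viability flatters us by missing dead cells in the centre. After two or three doublings, we expect several thousand cells in an aggregate roughly 200 to 300 µm across, where a substantial necrotic core is unlikely. Any modest background death will also appear in our unfrozen control, so it gives us no reason to make more.

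Collection is the part that changes most with scale, since hundreds of drops take longer than a handful. However, each lid can stay over its reservoir in the incubator until its turn, and harvesting one takes minutes, whereas firm fusion between pooled aggregates generally takes hours. Wide-bore tips limit shear, and the occasional missed or broken aggregate is what our 15% already covers. Since that figure is our upper allowance, we have no need to stack another margin on it.

We will set up 360 drops on four lids of 90, using 324,000 cells in 7.2 mL of dispensed suspension. Even the full allowed loss leaves 306 aggregates, so we can be reasonably sure of 75 for each of the four groups.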